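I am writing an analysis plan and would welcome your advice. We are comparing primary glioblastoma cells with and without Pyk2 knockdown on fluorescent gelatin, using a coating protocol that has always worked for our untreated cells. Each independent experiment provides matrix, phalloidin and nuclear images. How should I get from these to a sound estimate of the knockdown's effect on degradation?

Identify and score torn gelatin separately before you threshold anything. Reducing Pyk2 can cause cells to peel back an otherwise dependable coating. The resulting holes inflate apparent degradation in that group and can cancel or invert a real decrease.

Begin with the original matrix and phalloidin images from each condition. Have a blinded scorer distinguish likely digestion, which leaves dark patches without bright edges, from abrupt gaps next to bright, gathered material. Draw around tears and folds, and remove them from the background calculation as well as the degradation mask.

Use undamaged coating and obvious digestion to select a common threshold. Per coverslip, report digested area divided by nuclei, both from usable regions, and the percentage of cells whose actin puncta overlie degradation.

State how much area tore and what proportion of cells you omitted. Show results with and without omission across experiments, as you may be discarding the strongest phenotype. Give no degradation value where the gaps are indistinguishable.

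This scoring has not been validated, so test uncertain gaps with GM6001. Digestion should mostly vanish while tearing continues.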